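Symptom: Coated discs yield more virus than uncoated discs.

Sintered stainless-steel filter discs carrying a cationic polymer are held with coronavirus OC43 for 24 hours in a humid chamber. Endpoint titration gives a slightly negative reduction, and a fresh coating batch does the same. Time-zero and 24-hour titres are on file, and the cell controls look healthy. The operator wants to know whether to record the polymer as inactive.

Possible cause: The reference is active. A day of wet contact with bare steel filter can lower OC43 recovery some ten-thousandfold or more. A working polymer that covers this surface can therefore score below zero. This is not established for all steels or viruses.

Check: Compare the uncoated titres at zero and 24 hours, and check the standard's minimum control recovery. A fall well beyond 1 log, or a titre near the detection limit, calls for a repeat.

Remedy:

1. Run at least three empty sterile plastic dishes beside the discs, with identical inoculum, cover, timing and recovery.
2. Using mean log₁₀ titres per cm², calculate baseline minus plastic (decay), plastic minus uncoated (substrate activity), uncoated minus coated (standard reduction) and plastic minus coated (whole-article activity, a departure from the standard).
3. If steel falls far below plastic, let 75 µL dry uncovered on 2.5 cm squares and plastic in a safety cabinet, about three hours, then recover and titrate.
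4. Judge the polymer on uncoated minus coated in that test, provided bare steel now resembles plastic.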